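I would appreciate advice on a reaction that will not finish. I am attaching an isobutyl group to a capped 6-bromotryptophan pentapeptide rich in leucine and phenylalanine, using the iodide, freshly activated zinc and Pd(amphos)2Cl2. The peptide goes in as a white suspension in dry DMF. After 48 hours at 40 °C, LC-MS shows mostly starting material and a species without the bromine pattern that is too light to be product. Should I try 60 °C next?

Stay at 40 °C and change the solvent. Your suspension suggests that little peptide is dissolved, a condition associated with sluggish coupling and debromination. Heating is unlikely to cure it.

Take up fresh peptide in dry DMF/DMSO at 3:2, see whether it dissolves, degas for 30 minutes and repeat with everything else unchanged. Keep DMF in the majority, because DMSO alone generally gives less product. These proportions are only lightly tested, so run 3:1 alongside if you can. Choose the one with more product and less of the species 78 Da below your bromide.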